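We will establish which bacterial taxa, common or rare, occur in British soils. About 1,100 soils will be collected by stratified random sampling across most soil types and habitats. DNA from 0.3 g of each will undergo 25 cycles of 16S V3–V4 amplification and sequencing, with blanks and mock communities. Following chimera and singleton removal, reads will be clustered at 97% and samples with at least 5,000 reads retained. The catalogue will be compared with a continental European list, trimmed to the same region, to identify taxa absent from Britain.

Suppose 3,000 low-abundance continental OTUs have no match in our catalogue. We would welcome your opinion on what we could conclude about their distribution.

You could conclude only that these 3,000 OTUs were not detected in your survey. Their absence from Britain would not follow, and many may well live there.

The deciding issue is whether the survey would have found a rare taxon that was present. The entire collection amounts to about 330 g of extracted soil, and each sample, containing very roughly 10^8 to 10^9 cells, may be represented by only 5,000 reads. At that depth, a taxon making up one in 100,000 sequences has about a 5% chance of yielding a read from a soil it inhabits. If it occurs at most sites, pooling will find it. If it occurs at ten, you expect only half a read in total, and a lone read is discarded as a singleton. Taxa confined to unsampled patches cannot appear at all.

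Stratified sampling should capture common and widespread bacteria well, but the unmatched OTUs are low in abundance, exactly the class most easily missed. Blanks and mock communities cannot measure this shortfall. Two surveys of the same country would also each contain rare OTUs missing from the other.

Please report these as "not detected at this sampling effort" and drop the claim to a complete inventory. Splitting the British samples in half and counting unshared rare OTUs would illustrate how much apparent absence sampling alone creates. Candidates of particular interest need targeted PCR or much deeper sequencing in matching British habitats.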